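A number assembled from several parts can sit still while one of them changes greatly, because the rest either swamp the change or subtract from it.

Seedlings of the cress Arabidopsis show the subtraction. Moved onto fluridone, which blocks carotenoid pigment production, they sprout more branches on the root they already had and fewer on the root they grow afterwards. A count along the whole root can suggest that nothing happened.

Tiny balls of frozen cartilage show the swamping. Thawing them straight into serum-free medium can kill their outermost cells, probably through the sudden loss of the osmotic pull of proteins. Overall survival looks good because most cells lie inside, yet the damaged surfaces leave lasting seams when the balls fuse. In both cases, the parts need separate inspection.

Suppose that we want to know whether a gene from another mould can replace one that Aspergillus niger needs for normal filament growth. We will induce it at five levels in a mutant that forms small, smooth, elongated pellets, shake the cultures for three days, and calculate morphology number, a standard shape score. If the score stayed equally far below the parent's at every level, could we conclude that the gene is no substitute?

This score is also assembled from parts that can disagree. It depends on solidity, or how fully a pellet fills a band stretched around it, divided by aspect ratio, or elongation. In this fungus, normal filaments can return in patches, making pellets more ragged just as they become rounder. Like the two stretches of root, the changes cancel, and a working gene could be dismissed. As with the cartilage, the telling evidence lies at the surface, although here it may be good news.

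A flat morphology number therefore cannot exclude rescue. Plot each measurement separately, and rank induction levels by how closely diameter, aspect ratio and the percentage of fungal area in pellets approach the identically treated parent. Then examine pellet edges under a microscope before counting lower solidity as deterioration, since it may mark healthy outgrowth.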